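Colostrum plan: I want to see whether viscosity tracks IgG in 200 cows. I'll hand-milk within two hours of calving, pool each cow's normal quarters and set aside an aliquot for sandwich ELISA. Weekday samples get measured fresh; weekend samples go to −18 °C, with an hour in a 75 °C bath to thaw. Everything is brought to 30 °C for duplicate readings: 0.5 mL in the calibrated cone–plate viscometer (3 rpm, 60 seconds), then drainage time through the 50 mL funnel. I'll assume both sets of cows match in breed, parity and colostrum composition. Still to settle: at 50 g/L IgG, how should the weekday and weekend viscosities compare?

Let's follow two identical samples, each at 50 g/L IgG, to the viscometer. One is simply brought to 30 °C. The other is frozen, spends an hour in a 75 °C bath and is then cooled, so we have two extra treatments to weigh.

Freezing can disrupt fat globules and destabilise some protein. Over a few days at −18 °C, though, we would expect a modest change after gentle thawing and mixing, probably small against the spread between cows. That alone is unlikely to spoil the comparison.

The bath is a much larger effect. Colostrum tolerates about 60 °C for an hour, but only a few degrees higher, IgG begins to unfold and aggregate appreciably. If we freeze roughly 50 to 200 mL, enough for the funnel, it should thaw early and spend much of the hour near 70 °C or above. At these protein concentrations, IgG and other whey proteins will form aggregates and quite possibly a gel, which cooling to 30 °C won't reverse. A much larger container might keep its centre cooler, but it would still cook near the walls.

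What would we see? The cone–plate readings would be high, erratic or off scale, and the funnel would drain slowly or block. An ELISA aliquot set aside before heating would still report 50 g/L, so we would be pairing the original IgG with the viscosity of cooked colostrum. Heating that aliquot too would probably lower its measured IgG and add another error.

So we should expect weekend samples to be markedly more viscous than weekday ones, possibly too coagulated to measure, despite the matched cows. We should instead thaw at about 37 to 40 °C just until liquid, mix gently and equilibrate to 30 °C. Splitting a few samples between fresh and gently thawed measurement will show whether any freezing offset remains before we pool the sets.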